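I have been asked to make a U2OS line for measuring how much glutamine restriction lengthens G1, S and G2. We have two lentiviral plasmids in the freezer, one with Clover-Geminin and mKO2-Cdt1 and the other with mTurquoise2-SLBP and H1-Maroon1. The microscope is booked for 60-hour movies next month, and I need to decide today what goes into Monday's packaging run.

I will cut out H1-Maroon1 first, because stable lentiviral expression can slow U2OS proliferation. Sorting on that conveniently constant signal could leave even my fully fed controls slow. It only shows mitotic condensation, and the other three reporters resolve G1, S and G2. After checking the map, I will digest with EcoRI, gel-purify the backbone, religate and sequence the junction. The evidence for harm is thin, so I will compare growth with parental cells. When sorting, I will reject Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent.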